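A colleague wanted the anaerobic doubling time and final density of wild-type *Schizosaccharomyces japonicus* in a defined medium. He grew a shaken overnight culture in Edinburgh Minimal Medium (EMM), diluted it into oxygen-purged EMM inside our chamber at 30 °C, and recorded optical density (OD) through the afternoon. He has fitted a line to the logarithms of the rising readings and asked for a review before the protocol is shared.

Quoting this fit could assign a doubling time to a culture that is about to stop. The cells brought in sterols and unsaturated fatty acids made in air, and even the obligate aerobe *S. pombe* divides a few times after transfer.

*S. japonicus* substitutes hopanoids for sterols and can sustain roughly aerobic rates in anaerobic EMM at 37 °C. Yet results differ between laboratories, and the evidence on failure is thin. The cause is untested, so temperature cannot be assumed to explain it. Above all, he needs to pilot EMM under his own conditions.

1. Grow aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES).

2. Inside the chamber, transfer each into the same medium, purged of oxygen. Grow to the end of exponential phase to dilute the inherited lipids.

3. Inoculate measurement flasks from these precultures at the intended temperature. Run aerobic flasks of both media alongside. Anaerobic YES is the positive control.

4. Passage *S. pombe* in the chamber too. Sustained growth suggests oxygen contamination, which must be resolved first.

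5. Keep EMM if it sustains growth. Failure in anaerobic EMM, despite growth in aerobic EMM and anaerobic YES, points to the medium under these conditions.

6. In that event, repeat with yeast nitrogen base without amino acids, containing 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. Retain the supplements even for prototrophs, since this is the tested recipe. YES also serves if rich medium becomes acceptable. Neither requires ergosterol or Tween 80.

7. Record lag, exponential growth and plateau before quoting a final density. Fit the exponential slope μ of ln(OD) against time, and report ln(2)/μ as the doubling time. Confirm precise comparisons by counting cells, because anoxia alters their dimensions.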